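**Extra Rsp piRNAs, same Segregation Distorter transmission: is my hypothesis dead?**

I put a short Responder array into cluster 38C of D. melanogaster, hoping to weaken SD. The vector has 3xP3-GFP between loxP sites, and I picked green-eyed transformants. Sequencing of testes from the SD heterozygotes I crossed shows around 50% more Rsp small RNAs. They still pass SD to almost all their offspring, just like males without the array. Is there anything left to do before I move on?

**Best answer:** Yes, take out the GFP and repeat the crosses. A strong promoter inside a heterochromatic cluster can hide an insert's effect even when the right males overexpress its small RNAs. It may change how the transcripts are produced or routed, which neither read totals nor extra offspring would reveal. That mechanism is conjecture, and the evidence covers just one construct in one cluster, but your loxP sites make the test cheap.

Cross to a Cre stock, keep chromosomes that have lost the green eyes, and cross Cre back out. PCR should show that GFP has gone while Rsp is still there. This is the step that matters most.

Next, put the original, GFP-positive, and GFP-negative chromosomes into the same background. Sequence testis small RNAs from all three, and look at 38C itself, since insertions can reduce a cluster's output. An empty insertion without a marker controls for that.

Cross ten or more males of each genotype individually. Calculate D/(D + wN) for each, where D and N are his SD and non-SD offspring. The viability factor w is the SD to non-SD ratio from heterozygous females, in which there is no sperm killing.

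Then raise the RNAs from native Rsp. Kipferl knockout is an option, but its effect on testis small RNAs is unsettled. Ovary data and RT-qPCR of longer transcripts won't do: you need replicated small RNA sequencing from testes of your assayed genotype. Even then it is only supporting evidence, because other repeats respond too.

Finally, try several SD haplotypes, checking each for Rsp RNA depletion against a non-driver with matched Rsp copy number. Those without depletion may not respond.

If drive weakens only without GFP and the native-locus test agrees, blame probably lies with the marker. If RNAs stay elevated and nothing changes, your negative covers that dose and haplotype.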